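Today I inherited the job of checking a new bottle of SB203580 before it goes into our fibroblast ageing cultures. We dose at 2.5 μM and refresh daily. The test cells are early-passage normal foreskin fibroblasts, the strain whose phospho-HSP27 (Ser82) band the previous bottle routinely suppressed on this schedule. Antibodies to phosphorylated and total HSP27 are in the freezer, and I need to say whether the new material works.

Phospho-HSP27 can conceal inhibition where other kinases maintain it, as seems to happen in some Rothmund–Thomson fibroblasts. There I would look for loss of the upper band on a total MK2 blot. These are normal cells, though, and this very strain already responds on this schedule, so the routine assay is appropriate.

I will harvest cycling vehicle and drug cultures together, blot them, and divide phosphorylated by total HSP27 in each lane. A clear fall, similar to what the old bottle gave, means the new one works.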